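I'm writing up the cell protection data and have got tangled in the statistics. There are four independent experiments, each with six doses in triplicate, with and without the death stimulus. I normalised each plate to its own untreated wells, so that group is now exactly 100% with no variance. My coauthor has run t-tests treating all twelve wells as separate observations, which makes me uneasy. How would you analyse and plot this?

You're right to be uneasy: your n is four. The triplicates are technical replicates, and counting twelve wells as independent usually makes the p-values too small.

Go back to the blank-subtracted readings before normalisation and average each triplicate. For absorbance or luminescence, log-transform those means, then run a two-way repeated-measures ANOVA with dose and stimulus both matched within experiment. This handles day-to-day differences in signal while keeping the untreated group as real data. If values are missing, use a mixed model with experiment as a random effect.

Compare each dose with stimulus alone using Dunnett's test, and report the back-transformed ratios with 95% confidence intervals. The interaction between dose and stimulus helps distinguish protection from a general boost in growth or signal. If only the normalised values survive, analyse the challenged groups by one-way repeated-measures ANOVA, leaving out the fixed 100% group.

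For the figure, percent of untreated is fine. Plot dose on a log axis with zero set apart, use separate colours for with and without stimulus, and show the four experiment means as points with their overall mean and SD. Giving each experiment its own symbol lets readers see that the effect repeats. The legend can read, "Points are means of triplicate wells from four independent experiments; statistics used log-transformed, unnormalised means."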